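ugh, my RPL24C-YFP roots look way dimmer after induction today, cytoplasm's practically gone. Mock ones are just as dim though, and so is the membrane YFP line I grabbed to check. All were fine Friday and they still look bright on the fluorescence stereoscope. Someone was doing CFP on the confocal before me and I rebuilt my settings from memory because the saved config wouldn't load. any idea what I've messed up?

You've most likely got a CFP setting left in the light path, since the stereoscope says your plants are fine. Using the membrane line, check these in order:

- Excite at 514 nm with a matching main dichroic, and take any argon laser out of standby.
- Collect at about 520 to 570 nm, with no CFP filter in the way.
- Set the pinhole near 1 Airy unit, and match Friday's detector, gain and power.

The quickest fix is to open a raw image from Friday and click Reuse or Apply, or copy its metadata by hand. If identical settings still look dim, try 488 nm with its dichroic. Good signal there suggests a fault in the 514 line, so tell the facility manager.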